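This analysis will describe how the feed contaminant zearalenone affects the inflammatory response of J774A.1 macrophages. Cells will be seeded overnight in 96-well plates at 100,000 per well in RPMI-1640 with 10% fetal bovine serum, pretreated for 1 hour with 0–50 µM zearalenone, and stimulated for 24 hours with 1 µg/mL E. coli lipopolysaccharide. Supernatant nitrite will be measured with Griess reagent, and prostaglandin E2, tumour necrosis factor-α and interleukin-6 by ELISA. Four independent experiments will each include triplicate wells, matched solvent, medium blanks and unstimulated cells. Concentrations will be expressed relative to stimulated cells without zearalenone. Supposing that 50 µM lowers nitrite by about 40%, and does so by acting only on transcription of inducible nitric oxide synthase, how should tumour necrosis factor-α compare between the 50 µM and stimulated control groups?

A fall in nitrite at 50 µM could in principle reflect cell death, which would tend to lower all four mediators together. Under the stated supposition, however, the whole decrease comes from reduced transcription of inducible nitric oxide synthase, so cell loss contributes nothing. Tumour necrosis factor-α is transcribed from its own gene and is largely released in the first hours after lipopolysaccharide, before much nitric oxide is made. Any feedback from a partial reduction in nitric oxide should therefore be small. Tumour necrosis factor-α at 50 µM should be about 100% of the stimulated control, within experimental variation, with both groups well above unstimulated cells.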